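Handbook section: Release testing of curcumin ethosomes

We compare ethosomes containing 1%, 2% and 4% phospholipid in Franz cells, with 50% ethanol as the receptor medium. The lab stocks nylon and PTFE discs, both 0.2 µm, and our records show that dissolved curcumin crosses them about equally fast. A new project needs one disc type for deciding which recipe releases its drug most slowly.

1. Soak both membrane types in receptor medium for an hour, because unwetted pores block diffusion.
2. Run every recipe on both, about six cells each, alongside equally concentrated curcumin in the recipes' solvent. Always include the 4% recipe. Vesicles may associate with a membrane and mimic sustained release, which solution rates cannot reveal.
3. Sample for eight hours. Calculate Q = (CV + vS)/A from current concentration C, receptor volume V, sample volume v, summed earlier concentrations S and area A. This corrects for withdrawn drug.
4. Fit Q's linear portion against √time. The slope is the rate, and the squared horizontal intercept is the lag.
5. Cut up each disc, sonicate it in ethanol for 15 minutes and assay it to find trapped curcumin.
6. Calculate each recipe's nylon/PTFE rate ratio with a confidence interval. Ratios shifting beyond scatter, or reversed rankings, indicate interference.
7. Reject a membrane combining slower release, longer lag and greater retention. A wide solution-to-ethosome gap cannot qualify it, since it may cause that gap.
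8. Check the receptor for lipid, because vesicle passage or disruption could inflate rates.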